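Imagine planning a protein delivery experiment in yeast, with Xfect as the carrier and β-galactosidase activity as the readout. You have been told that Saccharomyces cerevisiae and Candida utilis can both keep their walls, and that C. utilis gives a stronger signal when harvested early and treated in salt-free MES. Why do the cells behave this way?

**1. What happens, and what explains it?**

Xfect carries the active tetramer into intact cells of both species, less effectively in S. cerevisiae, though how it crosses the wall remains a puzzle. In C. utilis, early-log cells in MES yield roughly two and a half times the activity of the standard PBS procedure. MES raises the signal because the cells acquire more protein. Perhaps it does so by neutralizing charge, and perhaps young walls are more porous.

**2. Intact cells and spheroplasts give similar totals. Must they contain equal amounts inside?**

No. The total includes enzyme attached outside, which could disguise better entry into spheroplasts. To find out, load both in the same osmotically supported buffer, apply 1% trypsin for 5 minutes at 37°C, and wash, lyse and assay equal cell numbers.

**3. Which preparation should you choose?**

Keep the wall in both species unless removing it clearly improves internal delivery. For C. utilis, harvest below an OD600 of 1 and deliver in 10 mM MES, pH 6.0, with no salt.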